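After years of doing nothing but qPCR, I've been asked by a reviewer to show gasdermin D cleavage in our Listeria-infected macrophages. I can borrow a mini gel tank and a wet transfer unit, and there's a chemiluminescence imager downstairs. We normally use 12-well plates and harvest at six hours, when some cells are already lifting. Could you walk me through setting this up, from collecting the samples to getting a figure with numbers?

Collect both cells and medium, because the lifting cells may hold most of the cleaved protein. Include uninfected wells and a positive control (100 ng/ml LPS for four hours, then 10 µM nigericin for 45 minutes). Use low-serum medium such as Opti-MEM throughout infection.

At six hours, spin the medium at 500 g for five minutes. Lyse each well in 100 µl of reducing Laemmli buffer, combine with its pellet and heat at 95°C for ten minutes. Precipitate the supernatant with methanol and chloroform to run separately. Keep unheated samples under your Listeria containment.

Run 20 µl per lane beside the positive control and a prestained ladder on a 12% gel at 120 V, until the dye reaches the bottom. Transfer cold to methanol-wetted 0.2 µm PVDF at 100 V for an hour, membrane towards the positive electrode, and photograph a Ponceau stain.

Block for an hour in 5% milk in TBST. Incubate overnight at 4°C with a species-appropriate antibody recognising full-length and N-terminal gasdermin D (1:1,000), then for an hour with HRP secondary (1:5,000), washing three times after each. Add ECL and take several exposures.

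Expect bands near 53 and 31 kDa. Count only the band aligned with the nigericin fragment as the pore-forming product. Mycobacteria-infected THP-1 cells can show a second fragment just below it, and Listeria may or may not, so check a short exposure and report any extra band separately. In Fiji, measure unsaturated bands, subtract background and normalise cleaved signal to Ponceau. Show one blot beside points from three independent infections, and keep the uncropped images.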